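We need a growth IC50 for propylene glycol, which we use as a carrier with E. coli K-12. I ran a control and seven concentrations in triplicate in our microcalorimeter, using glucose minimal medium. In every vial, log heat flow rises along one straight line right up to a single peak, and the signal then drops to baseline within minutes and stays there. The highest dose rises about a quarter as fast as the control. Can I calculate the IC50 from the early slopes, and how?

Yes, the early slopes will serve. They mislead when a culture enters a later phase with a different sensitivity, or when nutrient limitation lets a change in affinity offset a change in maximal rate. Such curves have extra peaks, shoulders or a gradual rounding, and need both parameters fitted phase by phase. Yours stay exponential until they stop, at every dose. There is one phase, effectively saturated with nutrient, so its slope already gives the maximal rate.

1. Subtract the baseline from each trace, and discard the initial period when the vial was settling to temperature.

2. Choose a window in which the signal is well above noise and still short of the peak. Use the same power range for all vials where possible, since slower cultures reach it later.

3. Fit ln P = a + k·t in that window, where P is heat flow and t is time. The slope k is the growth rate. Check that the residuals scatter evenly about zero.

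4. Divide each vial's k by the mean control value to obtain its relative rate. Keep the replicates as separate points.

5. Fit relative rate = 1/[1 + (c/IC50)^n], where c is the glycol concentration and n sets the steepness. Your top dose takes the rate well below half, so the midpoint lies within the measured range.

6. Inspect the fitted curve against the points and calculate a confidence interval. If the triplicates shared one starter culture, repeat on another day to capture variation between cultures.

7. Report the value as the IC50 for exponential growth rate, giving the strain, medium and temperature.

For routine use as a carrier, choose a concentration well below that value, where the measured rate is within your tolerance of the control.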